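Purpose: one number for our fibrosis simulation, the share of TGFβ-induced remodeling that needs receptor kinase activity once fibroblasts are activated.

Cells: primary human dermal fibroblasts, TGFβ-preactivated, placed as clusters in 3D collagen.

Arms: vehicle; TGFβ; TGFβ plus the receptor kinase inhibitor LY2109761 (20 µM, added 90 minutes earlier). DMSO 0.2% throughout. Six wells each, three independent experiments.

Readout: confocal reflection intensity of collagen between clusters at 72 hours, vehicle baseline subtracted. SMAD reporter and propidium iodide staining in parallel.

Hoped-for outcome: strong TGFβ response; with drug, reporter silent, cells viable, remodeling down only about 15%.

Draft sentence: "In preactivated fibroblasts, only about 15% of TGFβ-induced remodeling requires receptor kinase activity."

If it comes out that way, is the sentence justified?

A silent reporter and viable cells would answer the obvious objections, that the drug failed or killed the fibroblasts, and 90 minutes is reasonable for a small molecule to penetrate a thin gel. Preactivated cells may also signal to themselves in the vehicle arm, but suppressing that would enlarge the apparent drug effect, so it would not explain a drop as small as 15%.

Your sentence also assumes that the remaining 85% is still caused by TGFβ. Would those wells remodel just as much with the drug alone? You have no such arm, and at 20 µM a kinase inhibitor may disturb pathways that neither a SMAD reporter nor propidium iodide can see. Any contraction it provoked would be credited to receptor-independent TGFβ signaling.

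The design shows that gap, but it takes experimental results with the compound to know that it matters here. In fibroblasts like these, LY2109761 can give a U-shaped response, with low micromolar doses blocking remodeling and doses around yours driving it while SMAD stays off and the cells stay healthy. An off-target route through MEK and ERK is the proposed explanation, on fairly limited evidence. Nearly complete receptor dependence could therefore produce exactly the result you hope for.

I would not write the sentence from that outcome. Add doses of about 2 and 5 µM, and pair every dose, including 20 µM, with inhibitor-only wells. If less drug gives more inhibition, and the top dose raises remodeling unaided, the 15% is a dosing artefact. Estimate the share at a reporter-silencing concentration that does not lift the baseline.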